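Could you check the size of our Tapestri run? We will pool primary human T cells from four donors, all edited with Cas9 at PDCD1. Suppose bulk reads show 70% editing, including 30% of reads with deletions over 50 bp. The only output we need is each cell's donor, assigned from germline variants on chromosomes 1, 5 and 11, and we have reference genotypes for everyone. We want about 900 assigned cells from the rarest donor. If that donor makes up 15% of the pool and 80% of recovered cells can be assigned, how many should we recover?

Aim for about 7,500 recovered cells, using the ordinary calculation.

A bulk profile like yours matters when a run is sized to deliver edited calls. At one PDCD1 site with abundant long deletions in primary human T cells, Tapestri reports substantially fewer edited alleles than bulk, and deletions exceeding about 40 bp are scarcer. Someone counting edits at such a site should compare both assays on one pool before scaling up.

Your assignments come from germline variants on chromosomes 1, 5 and 11, while PDCD1 is on chromosome 2. A cell gets the same donor label whether or not its cut-site deletion is detected. The editing rate therefore never enters the calculation, and you need no paired indel comparison for this purpose.

1. Check in the reference genotypes that the variants covered by your panel distinguish every pair of donors.
2. Multiply the rarest donor's share by the assignable fraction. Here, 0.15 × 0.80 = 0.12, so about 12% of recovered cells should be assigned to that donor.
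3. Divide your goal by that fraction. This gives 900 / 0.12 = 7,500 recovered cells. Since 900 is then the expected count, add your usual sampling margin if it is a strict minimum.
4. Divide the recovered-cell target by your facility's normal recovery fraction to get the number to load, and spread that across cartridges according to the instrument's loading instructions.
5. After sequencing, apply your standard cell-quality filters, remove barcodes with mixed donor genotypes, and match the remaining cells to the references.
6. Report the assigned count for each donor along with the number left unassigned.

Give the facility the target of 7,500 plus your normal margin, and go ahead with the run.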